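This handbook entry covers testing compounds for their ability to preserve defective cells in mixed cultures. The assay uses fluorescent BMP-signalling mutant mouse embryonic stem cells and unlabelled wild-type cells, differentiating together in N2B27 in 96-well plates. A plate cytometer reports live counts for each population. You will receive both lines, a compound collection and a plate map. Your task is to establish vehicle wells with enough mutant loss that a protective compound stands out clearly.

1. **Plate sparsely.** Begin around 20,000 total cells/cm², or 3,200 of each line in a 0.32 cm² well. This choice matters most. Packing wells to boost counts can protect the mutants, leaving little for a compound to rescue. They survive through ATF4, a starvation response factor that L-proline represses in coculture, and crowded wells probably use up their proline.

2. **Include each line alone at the same total density.** These wells separate competition from poor growth and compound toxicity.

3. **Feed an identical volume daily, with about 0.2 mM proline.** Feeding differences could otherwise resemble drug effects. Do not boost killing with surplus proline, since an extra 0.5 mM causes apoptosis even in wild-type monocultures.

4. **Pilot half and double the starting density.** Very sparse cells may grow badly. The density trend also rests on one genotype, with mixed results elsewhere, so verify it in your plates.

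5. **Read on days three and four.** Competition only starts around day three. Divide final by seeded mutant number to get expansion, then calculate elimination = 1 − (mixed expansion / monoculture expansion).

6. **Adopt the density with the greatest elimination and healthy monocultures.** This gives the widest usable assay window. If the window is narrow, try fewer cells first.

7. **Run rescue controls.** Proline-free medium for 48 hours from day one should preserve mutants, and half the normal proline should bring killing back. Halofuginone at 20 nM should also rescue them by activating the starvation response, although 10 nM may not.

8. **Stain for ATF4 on day three.** Mutants should stain strongly alone and weakly in vehicle cocultures, showing that the expected mechanism is operating.

9. **Measure proline in spent medium from hits.** A compound that increases nutrient consumption might protect indirectly. If proline is low, restore its normal level and see whether elimination returns.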